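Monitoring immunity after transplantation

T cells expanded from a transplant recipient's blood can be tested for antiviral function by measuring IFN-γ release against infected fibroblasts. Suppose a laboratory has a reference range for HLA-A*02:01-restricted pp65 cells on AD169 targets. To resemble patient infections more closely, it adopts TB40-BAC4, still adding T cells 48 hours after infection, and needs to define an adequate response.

The usual shortcut is to lower the old range modestly, but that could label competent cells unresponsive. On this schedule, TB40-BAC4 can yield only background, even after IFN-γ pretreatment and with US2, US3 and US6 missing. AD169's unusually rich pp65 supply probably conceals how effective US11 is. Build the range afresh, assaying undiluted supernatants from known responders beside uninfected and peptide-loaded controls. Experience differs among laboratories, and other formats, including continuous co-culture with engineered cells, can detect pp65. Try different timings, doses and effectors separately before classifying patients.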